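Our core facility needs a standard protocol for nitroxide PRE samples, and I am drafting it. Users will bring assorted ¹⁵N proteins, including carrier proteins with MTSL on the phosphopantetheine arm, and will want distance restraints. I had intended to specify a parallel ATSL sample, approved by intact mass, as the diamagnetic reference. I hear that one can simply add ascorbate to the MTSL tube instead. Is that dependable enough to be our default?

Yes, provided that the protocol includes a spectral acceptance test.

Your original draft would approve a bad reference. On the arm of the carrier protein mACP9, ATSL turns several amide peaks into pairs of similar intensity, including those with the largest PREs. Neither partner matches the apo or holo protein, so there is no sound choice of reference intensity. The effect depends on the acetylated head group, and the sample still gives one species of the correct mass.

Ascorbate-reduced MTSL at that same site gives single peaks near the holo positions. You can count on that for mACP9. Your users' proteins might differ in how they respond to either label, which is why every sample goes through steps 7 and 8.

1. Set aside some protein without the probe. For a carrier protein, keep the holo form.
2. Exchange the rest into buffer free of DTT and TCEP. Both detach the label, so exclude them from then on.
3. Incubate with a tenfold molar excess of MTSL for 16 hours at 20 °C, then remove free label.
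4. Acquire all paramagnetic data, since the next step quenches the radical.
5. Add a fivefold molar excess of ascorbic acid from a 200 mM stock to the same sample. Incubate for two hours at 25 °C.
6. Recheck the pH, and confirm that bleached peaks have reappeared and are no longer growing.
7. Overlay the ¹H-¹⁵N HSQC on that of the reserved protein at identical pH and temperature.
8. Accept single, full-strength peaks close to their original positions, and reject any reference with doubling.
9. Repeat the measurements with unchanged acquisition settings.

Issue the protocol with reduced MTSL as the default, and permit ATSL only for a protein and site where it passes steps 7 and 8.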